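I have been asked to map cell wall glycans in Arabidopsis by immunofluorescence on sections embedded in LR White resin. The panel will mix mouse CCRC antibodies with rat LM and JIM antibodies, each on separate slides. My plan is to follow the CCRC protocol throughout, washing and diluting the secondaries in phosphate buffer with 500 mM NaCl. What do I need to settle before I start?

I need a second buffer. On Arabidopsis LR White sections, LM and JIM antibodies bind less consistently when the washes contain 500 mM NaCl, so I could mistake an unreliable slide for an altered wall. Beautiful CCRC images would tell me nothing about that.

For the rat antibodies, I will do the washes and dilute the secondary in 10 mM potassium phosphate, pH 7.2, with 100 mM NaCl (5.84 g/L). This gives readable labeling with LM10, LM11, JIM5 and JIM7, although the gain in consistency is uncertain. The CCRC slides can keep their buffer.

Before believing any high-salt LM or JIM image, I will label adjacent sections of known positive tissue, about three slides at each salt level, with identical lots, dilutions, times and exposure. Both buffers need a control without primary, since less salt could raise background. I will repeat this another day to catch intermittent failures.

If both buffers work every time, either will do. If neither does, I will check the antibodies and tissue preparation. If 100 mM is brighter or steadier, I will use it for every sample.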